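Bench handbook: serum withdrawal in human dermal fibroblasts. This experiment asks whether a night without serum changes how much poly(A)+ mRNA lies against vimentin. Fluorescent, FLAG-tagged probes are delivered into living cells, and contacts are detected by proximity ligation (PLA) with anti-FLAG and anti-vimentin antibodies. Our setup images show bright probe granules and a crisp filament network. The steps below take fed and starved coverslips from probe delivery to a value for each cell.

Most people would reach first for paraformaldehyde (PFA) to keep the RNA in place. With vimentin, that can cost PLA signal, and preparing it in BRB80 buffer does not solve the problem.

1. Return cells to their medium for 15 minutes to recover. The probes are now bound, so fixation can suit the protein.
2. Immerse coverslips in methanol for 10 minutes and acetone for 2 minutes. This step matters most, since it reveals more contacts while keeping probe signal. By convention, use neat solvents at −20 °C and wash three times in PBS.
3. Titrate antibodies from two- to twentyfold below their staining concentrations, because excess antibody raises PLA background.
4. Divide puncta by probe volume in whole-cell stacks to allow for unequal labeling.
5. Before adopting an antibody, run PLA under both fixatives on about 30 cells each, twice. Crisp filaments cannot reveal missing puncta, and support for methanol is limited in scope.
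6. Under each fixative, check probe volume for RNA loss. Confirm specificity with untagged probes and with vimentin disruption (6 mM acrylamide, 4 hours), both of which should leave almost no signal.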